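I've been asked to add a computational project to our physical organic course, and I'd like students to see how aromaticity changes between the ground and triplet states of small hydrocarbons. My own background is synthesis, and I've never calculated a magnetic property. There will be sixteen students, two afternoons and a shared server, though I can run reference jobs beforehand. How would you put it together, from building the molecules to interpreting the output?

I'd have eight pairs test Baird's rule, that Hückel's electron counts reverse in the lowest triplet, using NICS. You place a ghost atom, which has no nucleus or electrons, 1 Å above the ring center and calculate its NMR shielding. Negating the component perpendicular to the ring gives NICS(1)zz, which is negative for aromatic rings and positive for antiaromatic ones. Give everyone benzene, then assign each pair cyclobutadiene, cyclooctatetraene or naphthalene.

On the first afternoon, students predict the results, build the molecules in Avogadro and run optimizations and frequencies for both states. B3LYP/6-31G(d) is adequate, with multiplicity 1 for singlets and unrestricted calculations with multiplicity 3 for triplets. Gaussian is convenient if you have it, and ORCA is free for academic use, though its probe syntax differs. Jobs should take minutes, so queue one per pair on two to four cores.

On the second, they put each ring in the xy plane, add the probe (Bq in Gaussian) and run NMR=GIAO NoSymm with B3LYP/6-311+G(d,p). They then negate the probe's ZZ value and pool results. Ground-state benzene should give about -29 ppm, which catches sign and orientation mistakes. Benzene and naphthalene turn positive in the triplet, while cyclobutadiene goes from strongly positive to negative. Cyclooctatetraene changes from a roughly nonaromatic tub to a planar aromatic triplet. Unrestricted B3LYP tends to exaggerate triplet naphthalene's antiaromaticity, so have students trust the sign change more than its size. Have them compare bond lengths too, since NICS alone doesn't prove aromaticity, and save the last hour for discussion.

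Run everything yourself beforehand, and keep templates and finished outputs for anyone whose job fails. Check that the triplets have stable wavefunctions and S squared near 2. Triplet benzene is the awkward one because it distorts from a regular hexagon, so supply that geometry. Start singlet cyclobutadiene as a rectangle and singlet cyclooctatetraene as a tub, or they may stall at saddle points. If the server is slow, hand out all the optimized geometries and run only the NMR jobs.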